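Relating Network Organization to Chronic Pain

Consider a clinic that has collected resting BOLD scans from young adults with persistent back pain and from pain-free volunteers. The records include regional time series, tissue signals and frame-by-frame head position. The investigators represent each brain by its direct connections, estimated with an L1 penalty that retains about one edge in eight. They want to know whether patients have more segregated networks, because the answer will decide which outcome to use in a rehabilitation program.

Remove the global signal from every regional series before estimating any network. Writing g for the brain-wide mean at each frame, fit x = a + b·g + e by ordinary least squares and supply e to graphical lasso. This helps whether it precedes or follows temporal filtering.

The step matters because graphical lasso metrics depend on head motion at densities of about 5–25%, with little dependence only above that range. Patients who shift from discomfort may therefore appear to have different networks. Entering g as an additional node looks like an equivalent remedy, but it leaves the dependence essentially intact, whether g averages voxels or regions. Shrinkage of that node's edges is a possible, unproven explanation.

The complete analysis has five stages.

1. Clean the series of drift, white matter and cerebrospinal fluid signals, and 24 motion regressors (six realignment parameters, their one-frame lags, and all twelve squared). Motion effects outlast this cleaning, even with censoring.

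2. Prepare copies with and without global regression, since the regression can itself distort a patient contrast.

3. Adjust individual penalties to give common densities across roughly 2–50%. Equal edge counts do not ensure freedom from motion.

4. For each copy and density, correlate every metric with mean framewise displacement. Compare the copies by a paired bootstrap over participants. If an additional node is tried, inspect both its edges and any changes among regional edges.

5. Fit metric ~ pain group + mean displacement + mean connectivity, defining connectivity as the participant's average pairwise correlation. This controls motion better than adjusting edges beforehand, and combining the two adds little. It may also remove real effects when pain and movement go together.

Support for the graphical lasso advice is still slender, so stage 4 deserves particular care with high-motion patients, other input scaling, or ridge or unpenalized estimators. Some surviving association with movement may reflect neural activity.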